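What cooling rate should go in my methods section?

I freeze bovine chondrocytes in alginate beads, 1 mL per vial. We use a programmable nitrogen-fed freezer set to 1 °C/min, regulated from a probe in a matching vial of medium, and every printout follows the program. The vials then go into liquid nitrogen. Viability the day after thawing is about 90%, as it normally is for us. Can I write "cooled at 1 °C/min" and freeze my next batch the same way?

The usual approach is to quote the nominal rate and check next-day survival, and its flaw is that neither tells you how the sample really cooled. That matters with passive containers left in a −80 °C freezer. Their cooling depends on insulation, load and starting temperature, so two sold for the same rate can differ about threefold in cooling time. Cells cooled too quickly may stain well at first, then stop growing and die days later. With such a container, you would log a dummy vial before trusting it.

Your freezer, however, regulates itself from a probe in a matching vial, and the printouts show that it followed the program. Your rate has been both controlled and measured, so a separate cooling test would add nothing.

Go ahead and write "cooled at 1 °C/min in a controlled-rate freezer." Give the program's temperature range, the medium and the fill volume, and report the viability with its time point. File the printouts and freeze the next batch as before.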